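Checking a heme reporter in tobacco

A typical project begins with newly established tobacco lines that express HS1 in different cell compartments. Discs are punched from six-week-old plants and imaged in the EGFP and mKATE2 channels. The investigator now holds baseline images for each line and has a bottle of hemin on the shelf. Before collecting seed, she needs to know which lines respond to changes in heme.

The signal arises when intracellular heme binds the reporter and quenches EGFP relative to mKATE2. Externally applied hemin must therefore enter cells to register. In a bath lacking surfactant it may produce no detectable change, even in the cytosol, presumably because too little is absorbed.

Validation should instead exploit endogenous synthesis. Age-matched discs receive the precursor 5-aminolevulinic acid (0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4) for about 24 hours in darkness. Parallel discs receive the synthesis inhibitor gabaculine (0, 125, 250 and 500 µM) for 24 hours. Summed EGFP is divided by summed mKATE2 in each region and compared with the same line's mock.

A line passes when the precursor lowers its ratio, the inhibitor raises it, and its baseline is independent of expression. These responses are expected in cytosol, plastids and mitochondria. Nuclear responses are too slight to serve as a test.

The evidence is modest and not consistent across laboratories. Investigators should compare hemin with the precursor in their own material before relying on either.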